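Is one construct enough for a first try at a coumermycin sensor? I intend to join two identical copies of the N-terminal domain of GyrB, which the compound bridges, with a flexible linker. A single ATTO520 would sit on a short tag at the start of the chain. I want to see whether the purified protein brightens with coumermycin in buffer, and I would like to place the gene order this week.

Yes, one is enough. Order becomes a question when the two bridged domains differ. In rapamycin sensors, for instance, a single N-terminal dye responds more when followed by FRB than by FKBP12. With a new pair of unlike domains, you would start with the more tryptophan-rich one in front, build the reverse as well and compare their fold changes.

Your two domains are identical. Exchanging them gives exactly the same protein, with the same neighbour beside the dye, so there is no second order to test.

Keep the one N-terminal ATTO520, follow it with a short flexible spacer and leave the linker unlabelled. Read equal concentrations of purified sensor with saturating coumermycin and with solvent alone, then divide the first fluorescence value by the second. The roughly 1.5-fold brightening of the best FRB-FKBP12 layout belongs to that sensor, so let your own measurement tell you how much this one responds. Go ahead and order the single gene you have designed.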